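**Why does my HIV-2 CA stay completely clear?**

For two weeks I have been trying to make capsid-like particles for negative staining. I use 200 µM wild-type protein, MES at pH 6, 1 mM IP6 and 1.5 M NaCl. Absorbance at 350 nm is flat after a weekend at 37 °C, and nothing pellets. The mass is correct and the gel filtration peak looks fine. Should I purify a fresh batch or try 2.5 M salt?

**Best answer:** Keep the batch and replace the NaCl with 1 M potassium glutamate. NaCl appears to inhibit HIV-2 CA, so even 3 M is unlikely to rescue it, whereas glutamate usually clouds the solution in seconds to minutes. Move to pH 7.0 as well. The acidity that gives HIV-1 cones will give you mainly spheres.

For a 100 µL reaction, premix glutamate (40 µL, 2.5 M), potassium HEPES (5 µL, 1 M) and IP6 (2 µL, 50 mM), each adjusted to pH 7.0, plus 1 µL of water. Start it with 52 µL of CA at 10 mg/mL and leave it for an hour at 37 °C.

Stain an unspun sample with 2% uranyl acetate and look for cones and tubes, since precipitate would raise your absorbance too. Collect the remaining material at 16,000 × g for ten minutes and run the fractions on a gel.

Experience elsewhere is mixed, and isolates may differ, so include a tube with NaCl at pH 7.0 as your own test.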